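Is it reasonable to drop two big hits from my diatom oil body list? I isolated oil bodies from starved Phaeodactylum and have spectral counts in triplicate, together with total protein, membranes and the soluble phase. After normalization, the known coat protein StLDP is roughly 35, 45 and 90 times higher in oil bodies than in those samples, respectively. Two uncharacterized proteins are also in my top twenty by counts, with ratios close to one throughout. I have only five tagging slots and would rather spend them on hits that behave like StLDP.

Dropping them from this round is reasonable, and your StLDP numbers are the reason. Abundant hits with flat ratios deserve slots when the isolation is so crude that a known coat protein looks flat too. In such data, a lack of enrichment says little about location. Your coat protein stands far above all three controls, which shows that a resident can be recognized by its ratios in your samples. Go ahead with normal enrichment filtering.

Start by checking that each hit has a minimum of two peptides and occurs in all three oil body isolates. Make sure your normalization divides spectra by sequence length and then by the sum of those quotients for the sample. Average the triplicates, and work out oil body over total, oil body over membrane and oil body over soluble. Note any empty denominators instead of treating them as huge numbers.

Then use StLDP to draw the line. You might ask for a fifth of its value in each comparison, which gives 7, 9 and 18. There is nothing special about a fifth, so see whether light-harvesting proteins and Rubisco land safely below those values, and adjust if necessary. A protein never seen in the controls can stay if it has solid counts in every oil body isolate.

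From the survivors, remove any obvious contaminants and pick five with strong, repeatable enrichment. Trust a ratio built on dozens of spectra more than one built on three. Tag them, starve the transformants, and look for overlap with a neutral lipid stain, taking care to separate both signals from chlorophyll fluorescence. Even a convincing ratio shows only that a protein purifies with oil bodies, so the images decide.

Your two big hits are probably background. They could have a small pool on oil bodies, though, so describe them as unenriched and untested when you write this up.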